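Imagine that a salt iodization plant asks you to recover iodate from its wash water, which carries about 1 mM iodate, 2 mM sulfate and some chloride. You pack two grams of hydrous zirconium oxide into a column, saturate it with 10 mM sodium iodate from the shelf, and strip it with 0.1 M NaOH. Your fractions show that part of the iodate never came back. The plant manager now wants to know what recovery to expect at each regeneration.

You might quote the percentage you just measured, but it will probably be too low. You might subtract the same residue per gram, and that is worse. Wash water loads so much less iodate that the subtraction could wipe out the whole load, predicting failure for a column that strips cleanly.

The residue depends on how you load. It appears with concentrated pure iodate and largely vanishes with more dilute feed containing sulfate. Being hard to empty does not mean that a site fills first. Sulfate may take those sites, although we cannot separate its effect from dilution without testing both iodate concentrations with and without it.

So load fresh oxide with the wash water until the effluent settles at the feed concentration. For each fraction, multiply feed minus effluent concentration by volume, and add these up, keeping negative terms where sulfate displaces iodate. Rinse briefly, strip with 0.1 M NaOH, and divide release by uptake. Rinse, restore with 0.1 M HCl and repeat, reporting the first cycle separately because it can run lower. Expect reduced capacity and nearly complete recovery.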